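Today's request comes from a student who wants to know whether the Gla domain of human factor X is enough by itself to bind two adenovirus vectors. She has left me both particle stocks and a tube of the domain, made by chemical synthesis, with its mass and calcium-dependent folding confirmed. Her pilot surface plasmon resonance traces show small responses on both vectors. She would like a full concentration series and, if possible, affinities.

Most people would simply dilute the peptide into calcium-containing buffer and inject it over both vectors, and I think that is right here.

I would hesitate over whole factor X purified from plasma. It may bring along active factor Xa, which interferes on some adenovirus types and can create a misleading difference between them. Covalent inhibition with GGACK and then dialysis deals with that. But her material was chemically synthesized. It has no protease domain and has never been in plasma, so there is no source of Xa, and treating it would only cost time and peptide.

My practical concern is the small signal from such a light analyte. I'll load just enough particles to see it clearly, match buffers carefully, and run four or more concentrations with a duplicate. I'll subtract the reference channel and blank injections, then calculate KD from the rate constants if a global 1:1 fit holds. Any affinities I send her will describe the isolated domain, which may behave differently from the intact protein.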